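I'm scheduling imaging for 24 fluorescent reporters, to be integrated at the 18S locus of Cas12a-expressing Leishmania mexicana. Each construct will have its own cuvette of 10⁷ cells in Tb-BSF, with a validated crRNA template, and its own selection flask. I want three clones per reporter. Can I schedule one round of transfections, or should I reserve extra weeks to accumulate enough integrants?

A reporter collection made in homemade buffer does sound like a case where numbers could run short. That happens when thousands of variants share one pool and each needs hundreds of founders. Such pools need Cas12a plus dense loads in the Lonza Basic Parasite Nucleofector kit, since Tb-BSF gives roughly twentyfold fewer transfectants per cell.

You have no shared pool whose representation must be preserved. These are 24 single-construct transfections, and each should yield around 5,000 integrants, of which you want three. Tb-BSF is entirely adequate for that. Schedule one round with your existing conditions, allow your normal time for selection and cloning, and book the microscope for when those clones are ready.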